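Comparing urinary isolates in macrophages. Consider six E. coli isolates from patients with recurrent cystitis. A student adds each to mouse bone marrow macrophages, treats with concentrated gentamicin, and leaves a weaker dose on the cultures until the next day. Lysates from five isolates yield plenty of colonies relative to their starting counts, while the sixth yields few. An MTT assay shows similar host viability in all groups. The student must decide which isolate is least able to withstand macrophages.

Naming the sixth isolate could mistake departure for destruction. Bacteria that emerge alive are killed by the surrounding antibiotic and vanish from the count just as digested ones do. MTT offers little protection, because a minority of dying cells can shed bacteria without shifting the average.

To observe departure, the drug must briefly be removed. Wash twice, culture the second wash to detect residual bacteria, and incubate for about two hours without antibiotic. Then plate the complete supernatant and the lysed monolayer separately, giving S and L. Compare retention, L divided by the starting count, with the release fraction, S/(S+L), at several times. Low retention suggests clearance only when release is also low.

S is trustworthy only if the freed bacteria have not multiplied. Sparse cultures can divide well before turbidity changes, so watch each isolate microscopically in the assay medium and shorten the incubation if division begins within it.

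How much of a survival deficit release typically explains is not established, nor is its importance in tissue.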